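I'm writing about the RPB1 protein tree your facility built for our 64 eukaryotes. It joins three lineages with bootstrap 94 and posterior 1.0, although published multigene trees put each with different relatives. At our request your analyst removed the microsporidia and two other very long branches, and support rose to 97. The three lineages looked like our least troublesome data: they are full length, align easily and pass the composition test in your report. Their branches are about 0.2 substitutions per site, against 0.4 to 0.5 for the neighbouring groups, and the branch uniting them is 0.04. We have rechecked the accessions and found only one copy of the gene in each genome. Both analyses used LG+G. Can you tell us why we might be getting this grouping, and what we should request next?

The likeliest cause is short-branch exclusion. Slowly evolving lineages retain ancestral similarities and can be left together when their faster relatives attract each other. Removing the longest branches leaves that rate contrast intact, and both analyses share the same model. Gene transfer or hidden paralogy is less likely.

We suggest requesting these, in order:

1. Rank divergence independently of this tree. Count unique substitutions at nearly invariant columns, and record where 100 random sequences of average composition, added singly, attach under parsimony. Remove the strongest attractors and repeat, finishing with each remaining lineage's slowest member. If your three stay lowest on both measures, the grouping could be real but is indistinguishable from artifact.
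2. Rerun with LG+C60+F+G, and separately with GHOST, which allows site rates to vary among lineages. Falling support would implicate the model.
3. Compare the grouping with the published arrangement using an AU test under the best-fitting model.
4. Remove the fastest sites in 10% steps, and add slowly evolving members of each lineage's expected relatives.

If the grouping persists, check RPB2, other genes and shared indels or introns, and rely on the multigene trees for species relationships.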